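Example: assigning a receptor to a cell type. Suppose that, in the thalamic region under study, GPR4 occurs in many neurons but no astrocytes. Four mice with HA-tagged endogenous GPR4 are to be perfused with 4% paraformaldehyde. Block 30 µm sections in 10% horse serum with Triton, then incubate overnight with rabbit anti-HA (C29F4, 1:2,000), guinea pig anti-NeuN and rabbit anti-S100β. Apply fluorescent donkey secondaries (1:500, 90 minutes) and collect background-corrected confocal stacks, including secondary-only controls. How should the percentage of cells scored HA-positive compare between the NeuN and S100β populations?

The anti-HA and anti-S100β antibodies are both raised in rabbit, so the anti-rabbit secondary will label both in the same channel. S100β is abundant, and astrocytes will therefore look strongly HA-positive despite having no GPR4. Secondary-only controls will look clean because they omit both primaries.

Nearly 100% of S100β cells should score HA-positive, matching or exceeding the NeuN population, where the percentage will roughly reflect real expression. Receptor-bearing neurons may also be misclassified as S100β-positive. To recover the true pattern of many positive neurons and essentially no positive astrocytes, use a mouse anti-S100β with cross-adsorbed secondaries, or stain for the two rabbit antibodies on separate sections.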